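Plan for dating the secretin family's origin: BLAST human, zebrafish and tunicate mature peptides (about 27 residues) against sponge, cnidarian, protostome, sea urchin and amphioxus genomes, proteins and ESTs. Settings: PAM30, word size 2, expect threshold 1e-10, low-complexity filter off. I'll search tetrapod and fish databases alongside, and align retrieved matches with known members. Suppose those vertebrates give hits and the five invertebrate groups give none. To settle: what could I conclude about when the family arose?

Consider what an invertebrate relative of this peptide has been through. Over more than 500 million years, selection may have preserved its receptor contacts and amphipathic helix while many other residues changed. It arrives at the search still functional, but perhaps only 30 to 50% identical to the query.

It must then pass the threshold on 27 residues alone. With PAM30, a perfect match scores roughly 90 bits, while an expect value of 1e-10 in a genome-sized database requires roughly 60 to 70. Only a handful of substitutions can be tolerated, implying around 80% identity or more. Even human glucagon and VIP, undoubted relatives, would not find each other. The short word size helps seed alignments but does not raise their scores.

The vertebrate hits offer little reassurance, because those databases contain near-identical copies of the queries. They never test sensitivity to distant relatives.

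The five negatives would therefore be expected whether or not the family exists in those groups. They show only that no near-identical sequence was found. Known members set a minimum age, at the tunicate and vertebrate ancestor if the tunicate sequences are authentic, but no maximum follows. Use profile searches with permissive thresholds, check candidates for signal peptides and cleavage sites, and trace the longer class B receptors as independent evidence.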